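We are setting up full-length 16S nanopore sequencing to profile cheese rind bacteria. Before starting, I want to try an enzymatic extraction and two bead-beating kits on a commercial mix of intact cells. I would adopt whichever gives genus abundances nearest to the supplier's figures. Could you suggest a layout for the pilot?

Buy a second whole-cell mock from another supplier, and extract both in duplicate with each method. That makes twelve extractions, which you should barcode, sequence and analyze together.

With a single mix, a mismatch peculiar to that material looks like an extraction failure. In short-read V4 sequencing, one or more lots of ATCC's MSA2002 give too much *Bacillus* across extraction methods, sometimes five times the expected share, although the same methods do reasonably well on the ZymoBiomics mock. That does not establish a problem in full-length nanopore data, but it is a reason to check your own mix against another.

Work out expected read shares from each lot certificate, allowing for 16S copy number. Divide observed by expected for every genus, and lay the ratios side by side. An error confined to one method counts against that method. If all three severely skew one mock in the same way, record the pattern and drop that mock from the scoring, without adjusting lysis to make it fit.

Take the best performer on the mock or mocks you retain as your provisional method for the rinds.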